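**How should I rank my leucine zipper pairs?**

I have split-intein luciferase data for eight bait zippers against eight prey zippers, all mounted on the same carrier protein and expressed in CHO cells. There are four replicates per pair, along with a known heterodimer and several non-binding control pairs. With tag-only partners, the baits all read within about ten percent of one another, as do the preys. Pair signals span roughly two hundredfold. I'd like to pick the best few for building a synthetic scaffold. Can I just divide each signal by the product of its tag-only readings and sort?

Dividing by the tag-only product is what most people would reach for, and with your data it is fine.

It causes trouble in screens where expression differs widely between constructs. There, background can increase much more slowly than the product, so the ratio pushes abundant pairs too far down and lifts scarce ones. The remedy in such screens is to fit log signal against log product for dozens of non-interacting pairs and score candidates by how far they sit above the fit.

Your baits agree within about ten percent, and so do your preys. The largest product is therefore only around 1.2 times the smallest. Even if background did not follow the product at all, division could distort a comparison by only about twenty percent, against a two hundredfold spread in signal. You would also have almost no range over which to estimate a slope.

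Go ahead like this:

1. Inspect the replicates for failed wells, and confirm that the brightest readings are within the instrument's linear range.
2. Average the replicates to get S for each pair, B for each bait with its tag-only partner, and P for each prey with its tag-only partner.
3. Calculate S/(B × P) for all pairs, including the controls.
4. Divide each result by the median result for your non-binding controls, so that it reads as fold over background.
5. Confirm that the known heterodimer stands clearly above those controls.
6. Sort from highest to lowest, treating differences within replicate scatter as ties.
7. Repeat the leading pairs in an independent experiment before building with them.

Expect nearly the same order as you would get from raw signal, since your denominators are almost constant. Bear in mind that light output is not a binding constant, and that a dim pair may still bind in an orientation that keeps the tags apart.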